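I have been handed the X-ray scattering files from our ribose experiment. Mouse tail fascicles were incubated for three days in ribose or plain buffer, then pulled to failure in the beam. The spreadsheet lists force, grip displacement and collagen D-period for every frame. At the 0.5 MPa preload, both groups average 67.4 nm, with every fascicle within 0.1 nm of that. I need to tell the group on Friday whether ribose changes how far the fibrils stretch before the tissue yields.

Normally I would compare strain, (D − D₀)/D₀, with D₀ taken at preload, though this confuses starting shorter with reaching a longer period if treatment moves D₀. Heavy glycation can lower it by 1–2 nm, rivalling a native fibril's roughly 2 nm extension to yield. That would call for comparing absolute D, and stiffness in MPa/nm.

But both my groups start at 67.4 nm with little scatter, so ordinary strain is adequate. I'll locate tissue yield by a 0.2% offset, calculate each fascicle's fibril strain there, and report the group difference with its confidence interval.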